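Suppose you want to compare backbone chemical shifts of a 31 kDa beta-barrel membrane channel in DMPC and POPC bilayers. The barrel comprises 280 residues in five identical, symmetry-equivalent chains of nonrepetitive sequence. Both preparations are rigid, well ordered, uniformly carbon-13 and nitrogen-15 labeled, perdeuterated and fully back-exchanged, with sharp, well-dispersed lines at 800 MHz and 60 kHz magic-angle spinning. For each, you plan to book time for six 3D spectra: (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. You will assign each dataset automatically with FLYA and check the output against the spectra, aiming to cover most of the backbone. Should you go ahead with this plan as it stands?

The plan depends on the spectra containing enough resolved, connected peaks for a reliable assignment in each lipid. The first consideration is size. Assigning 280 distinct residues from 3D solid-state spectra could be difficult, but five symmetry-equivalent chains give one set of resonances. The problem therefore involves 280/5 = 56 residues, with no sequence repeats to confuse their placement.

That simplification would fail if one lipid distorted the barrel into long-lived, inequivalent subunits. Each residue could then give up to five peaks, and FLYA might join fragments from different chains. However, the chains are stated to be equivalent, and both preparations are well ordered with sharp, dispersed lines, so there is no basis for expecting this.

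The next consideration is missing signal. A deuterated barrel can retain deuterons at its protected amides, making the core invisible to proton detection, but these samples are fully back-exchanged. Motion can weaken cross-polarization, but both are rigid. Perdeuteration at 60 kHz and 800 MHz should also give coherence lifetimes adequate for the less sensitive CB experiments. Gaps at prolines or termini are compatible with covering most of the backbone.

The six spectra form three complementary pairs, linking each amide to the CA, CO and CB shifts of its own and the preceding residue. Among roughly 56 spin systems, accidental matches in all three carbons should be rare, and CA and CB shifts help anchor the linked stretches to the sequence. Assigning each dataset separately avoids carrying labels over to peaks that have moved, while the planned inspection addresses isolated FLYA errors. Deuterium isotope shifts are common to both samples and cancel in the comparison.

The risk of an assignment too incomplete or ambiguous for the comparison is low, and the plan should go ahead as it stands.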